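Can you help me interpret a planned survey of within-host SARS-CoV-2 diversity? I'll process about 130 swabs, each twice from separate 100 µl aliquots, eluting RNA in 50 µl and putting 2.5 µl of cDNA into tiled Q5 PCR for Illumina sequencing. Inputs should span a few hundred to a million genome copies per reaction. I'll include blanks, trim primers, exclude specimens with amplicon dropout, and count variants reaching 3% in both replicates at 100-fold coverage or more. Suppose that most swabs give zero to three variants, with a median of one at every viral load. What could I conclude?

I'm comparing swabs whose inputs differ several thousandfold, so I first ask whether errors behave alike across that range. At low input, an early reverse transcription or PCR error takes a larger share of the reads. With 300 templates, though, one miscopied molecule contributes roughly 0.3%, a tenth of the threshold. If only a few dozen templates amplify for some amplicon, it could reach 3%, but the same change must then arise independently in the other aliquot. That is very unlikely, and such errors would produce excess variants at low load, which the flat median doesn't show.

Next I ask whether sensitivity is equal. At 300 copies, a 3% variant is represented by about nine molecules, and at 100-fold coverage by only three reads. Variants near the cutoff will therefore often fail in one replicate. A 10% variant has about 30 molecules and should usually pass both. So I expect some undercounting of borderline variants in the weakest samples, but hiding a rich population would require nearly all of it to sit near the threshold. The high-input swabs, where template sampling is negligible, also give a median of one.

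Finally, duplicates don't cancel systematic errors, such as alignment artifacts at particular sites. Primer trimming and blanks deal with some shared sources, and I'd inspect any variant recurring across unrelated swabs. Any remaining artifacts would mean that true diversity is lower still.

I'd conclude that within-host diversity in these swabs is low, typically one variant and mostly zero to three at 3% or above, with no evident dependence on viral load over the range tested. Early copying errors are not a credible explanation for those counts. The conclusion applies to the sampled site and time in specimens with complete coverage, and it leaves variation below 3% unmeasured.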